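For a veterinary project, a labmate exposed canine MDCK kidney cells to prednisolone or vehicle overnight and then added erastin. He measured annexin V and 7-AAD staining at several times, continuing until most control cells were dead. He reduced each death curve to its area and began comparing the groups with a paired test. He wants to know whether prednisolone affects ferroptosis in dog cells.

Comparing areas is the customary way to summarize death curves, but it lets early harm cancel later benefit. A glucocorticoid can produce both. Dexamethasone lowers glutathione yet also induces ferritin through its receptor and reduces available iron, which probably explains why initially sensitized cultures can finish with more survivors.

He should return to the individual harvests. Using double-negative cells as survivors, he should calculate the prednisolone-to-vehicle ratio of viable fractions for each erastin-treated replicate at each time. Ratios under 1 indicate sensitization, and those over 1 indicate protection. To report a reversal, he needs both a treatment-by-time interaction and effects in opposite directions.

Any late advantage should be checked with LDH and C11-BODIPY, alongside ferrostatin-1 and deferoxamine rescue controls. He should also follow labile iron, ferritin heavy chain and glutathione early and late, including cells given prednisolone alone. Adding iron back would test the proposed explanation.

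The precedent is confined to dexamethasone in one human line. Dog cells given prednisolone may behave differently, and his existing time points let him check.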